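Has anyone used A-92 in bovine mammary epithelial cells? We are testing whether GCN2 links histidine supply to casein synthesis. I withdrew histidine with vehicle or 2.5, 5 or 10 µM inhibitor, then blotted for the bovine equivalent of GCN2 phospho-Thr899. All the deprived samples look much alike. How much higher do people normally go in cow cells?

You may already have enough. That autophosphorylation band can survive A-92 concentrations that stop GCN2 from acting on eIF2α, and pushing higher can trigger the stress response you want to prevent. Rerun the series with and without histidine, and quantify phospho-eIF2α (Ser51) against total eIF2α. Keep the lowest dose that abolishes the deprivation-induced increase without raising the ratio in fully fed cells, even if phospho-GCN2 is unchanged. Results elsewhere are mixed and cow cells may differ, so test whether GCN2 knockdown reproduces the drug's effect.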